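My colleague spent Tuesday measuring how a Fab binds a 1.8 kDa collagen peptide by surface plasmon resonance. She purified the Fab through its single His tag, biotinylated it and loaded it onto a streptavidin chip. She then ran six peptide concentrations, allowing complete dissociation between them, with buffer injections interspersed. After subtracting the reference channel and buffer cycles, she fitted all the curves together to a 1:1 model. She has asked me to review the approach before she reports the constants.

Her approach is appropriate. A heavy Fab paired with a light peptide deserves a second look when the Fab hangs on an anti-His surface by one tag. In that arrangement, antigen binding can apparently release Fab, which buffer blanks cannot reproduce. The resulting sag and negative tails call for truncated association fits and separate dissociation fits with a free offset.

Her Fab, however, is attached through biotin and streptavidin. The His tag served only for purification, so there is no anti-His contact to give way. Double referencing handles the ordinary drift and bulk signal, and trimming the curves or adding offsets would only sacrifice information.

She should keep the global 1:1 fit, sharing ka, kd and Rmax across concentrations and calculating KD = kd/ka. The normal checks still apply: residuals should scatter evenly, the reference should show no peptide binding, and Rmax should be plausible for the amount of Fab loaded. Her report should specify that the constants describe a biotinylated Fab on streptavidin.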